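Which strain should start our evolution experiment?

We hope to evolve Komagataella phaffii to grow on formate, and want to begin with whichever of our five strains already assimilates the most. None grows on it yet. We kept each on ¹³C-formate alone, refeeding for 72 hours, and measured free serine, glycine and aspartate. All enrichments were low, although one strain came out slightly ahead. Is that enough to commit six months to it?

Repeat the comparison at about 24 hours before committing. In non-growing cells on formate alone, those pools can lose label by 72 hours despite refeeding, probably as starvation lets unlabelled biomass carbon dilute them. Your leader might merely be the slowest to fade.

At each feed, calculate every strain's formate consumption per hour per unit of cell density, and harvest early if it drops steeply. Rank strains by their M+0 decrease against unlabelled controls while they are still consuming. Evidence for the exact timing is thin, so include a later sample to check.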